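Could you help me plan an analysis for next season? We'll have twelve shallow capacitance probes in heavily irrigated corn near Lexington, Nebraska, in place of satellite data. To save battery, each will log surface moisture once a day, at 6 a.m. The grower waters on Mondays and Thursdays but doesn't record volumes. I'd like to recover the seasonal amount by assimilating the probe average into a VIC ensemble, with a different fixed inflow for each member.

Ask the grower to note start and stop times, because those are likely to be your most valuable extra data. In VIC simulations of such fields, twice-weekly watering produces wetter 6 a.m. soil than the same water delivered nonstop. Fixed inflows compensate, overshooting the season by about a third while weekly correlation remains excellent. The mismatch lies in the model's watering, so switching to probes won't remove it.

Before the season, measure the effect in your own VIC setup, as not all labs find the same thing. Simulate one total delivered nonstop and again on Mondays and Thursdays. Add a nonstop run with a larger total, and calculate S as the rise in mean 6 a.m. moisture divided by the added water. For a near-linear response, the error is the Monday–Thursday mean minus the original nonstop mean, divided by S.

Put a few probes in comparable unirrigated ground to reveal any offset from the model, and assimilate over roughly 24-day windows to reduce bias from noise.

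If the calculated error fits your tolerance, keep the fixed inflows. If it doesn't, have all members irrigate only during the logged hours, and let them differ in amount.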